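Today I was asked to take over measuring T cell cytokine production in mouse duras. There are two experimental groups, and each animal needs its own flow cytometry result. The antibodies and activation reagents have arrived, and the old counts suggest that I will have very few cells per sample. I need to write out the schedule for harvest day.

I would normally digest first, but dural cells reportedly survive much better when stimulated inside the intact tissue, and losing them would make my percentages noisy or biased. So each whole dura gets 4 hours at 37°C with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A. Only afterwards will I give it 30 minutes in collagenase D and DNase I, filter and stain. Since the advantage is anecdotal, I'll rehearse both orders on a few matched samples and look at viability, live CD4+ counts and cytokine signal over background.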